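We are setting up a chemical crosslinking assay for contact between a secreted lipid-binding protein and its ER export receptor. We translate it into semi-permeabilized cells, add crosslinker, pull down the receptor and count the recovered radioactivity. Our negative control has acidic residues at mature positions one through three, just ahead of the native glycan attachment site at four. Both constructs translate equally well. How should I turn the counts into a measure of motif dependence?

Ordinarily you would divide mutant counts by wild-type counts after correcting for input, but that ratio may combine two changes. Acidic residues in this position can abolish glycosylation of an intact sequon while sparing signal cleavage. Wild type can both contact the receptor co-translationally and receive its glycan, and removing a nearby glycan can itself strengthen crosslinking.

Examine uncrosslinked material first. Replace the acceptor asparagine with glutamine in both constructs, and prepare a cleavage-blocked glutamine version to locate uncleaved protein. Resolve everything on a long gel, with and without proteinase K, and read the protected bands. An unglycosylated, cleaved mutant will align with both cleavable glutamine constructs, about 2–3 kDa beneath wild type. Then add Endo H, which will lower your mutant only if it has a glycan. This check matters because the evidence is limited, labs report differing results, and some acidic mutants are glycosylated normally.

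If yours is unglycosylated, verify binding and secretion of the glutamine-only protein. Then divide input-corrected counts for the acidic glutamine construct by those for the glutamine-only construct.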